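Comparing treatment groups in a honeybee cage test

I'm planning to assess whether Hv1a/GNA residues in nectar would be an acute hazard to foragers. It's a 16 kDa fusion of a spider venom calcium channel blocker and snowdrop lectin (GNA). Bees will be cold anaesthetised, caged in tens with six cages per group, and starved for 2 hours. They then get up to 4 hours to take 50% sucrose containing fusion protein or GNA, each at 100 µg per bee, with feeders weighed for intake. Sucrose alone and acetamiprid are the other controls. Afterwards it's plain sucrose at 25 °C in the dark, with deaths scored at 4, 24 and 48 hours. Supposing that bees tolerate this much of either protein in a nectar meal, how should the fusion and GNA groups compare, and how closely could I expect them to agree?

If both proteins are tolerated, deaths in either group will reflect only background losses from chilling, starvation and caging, which all groups share. Feeder weights will confirm comparable doses, and acetamiprid at a lethal dose will show that the test can detect poisoning.

Oral dosing might spare the bees because little intact fusion protein crosses the gut and reaches the nervous system. That would matter if you were measuring its toxicity once inside the body. Foragers would swallow nectar residues, however, so digestion and limited absorption are part of the hazard you are assessing, and low mortality would be a valid answer.

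With 60 bees per group, each death shifts mortality by about 1.7 percentage points. At a background of roughly 5%, the standard error of the difference between groups is about 4 points, or somewhat more if cages vary.

Expect the fusion and GNA groups to be statistically indistinguishable from each other and from sucrose alone, with roughly 90–100% survival at 48 hours. They should usually agree within about five bees, or 8 percentage points, with either group ahead.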